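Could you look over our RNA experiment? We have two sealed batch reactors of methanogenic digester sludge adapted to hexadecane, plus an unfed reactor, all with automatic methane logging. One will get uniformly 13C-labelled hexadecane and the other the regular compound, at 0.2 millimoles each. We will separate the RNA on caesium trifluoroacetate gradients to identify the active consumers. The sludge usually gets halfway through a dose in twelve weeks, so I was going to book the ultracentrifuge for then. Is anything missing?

Keep that booking flexible and let each reactor's logger decide when you sample it. Your dose can produce 2.45 millimoles of methane, so halfway is about 1.23 millimoles above the unfed reactor.

Collect biomass from each fed reactor as it crosses that value, and store it at −80 °C until you can spin both. Be prepared to wait up to 24 weeks for the labelled one. Methanogenic communities sometimes take many extra weeks over fully labelled hexadecane, even though normal carbon isotope effects are slight. RNA picks up label sooner than DNA, but only once the substrate is being used. At week twelve you might be comparing an active community with one that has hardly started.

Next, look for taxa whose RNA is enriched in the heavy fractions relative to the control at the same conversion. Avoid waiting for gas production to stop, since cross-feeding will spread the label.

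Please don't simply add a standard number of weeks. The evidence is slim and the mechanism unknown. Overlay your two traces, and if they run together, sampling on one day is fine.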